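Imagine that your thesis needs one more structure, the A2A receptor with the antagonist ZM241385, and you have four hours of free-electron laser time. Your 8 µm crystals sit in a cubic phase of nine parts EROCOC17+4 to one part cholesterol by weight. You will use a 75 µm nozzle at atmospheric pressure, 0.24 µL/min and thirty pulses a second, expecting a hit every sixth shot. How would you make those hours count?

Most of you would leave the injector at 20 °C, and you would lose nearly half your potential indexed patterns. Insulate it and hold it at 4 °C, keeping the helium sheath at room temperature.

Now, two things will look worse. The stream will form lumps under the pulses, and a smaller proportion of your hits will index. But you get so many more hits that you finish well ahead.

Why? The chilled stream is wider, and the extra path through it likely explains part of the increase. It also snaps off less often, so much of the benefit may come from simply remaining in the beam, perhaps with the same lump being hit again. The balance between these is an open question.

Do not give away half your beamtime, though. You gain only around a third in reflection measurements, and nothing in resolution.

With a different cold-tolerant sample, you would first compare merged data from warm, cold and warm blocks. With this one, choose 4 °C and stay there unless sharp lipid rings appear.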